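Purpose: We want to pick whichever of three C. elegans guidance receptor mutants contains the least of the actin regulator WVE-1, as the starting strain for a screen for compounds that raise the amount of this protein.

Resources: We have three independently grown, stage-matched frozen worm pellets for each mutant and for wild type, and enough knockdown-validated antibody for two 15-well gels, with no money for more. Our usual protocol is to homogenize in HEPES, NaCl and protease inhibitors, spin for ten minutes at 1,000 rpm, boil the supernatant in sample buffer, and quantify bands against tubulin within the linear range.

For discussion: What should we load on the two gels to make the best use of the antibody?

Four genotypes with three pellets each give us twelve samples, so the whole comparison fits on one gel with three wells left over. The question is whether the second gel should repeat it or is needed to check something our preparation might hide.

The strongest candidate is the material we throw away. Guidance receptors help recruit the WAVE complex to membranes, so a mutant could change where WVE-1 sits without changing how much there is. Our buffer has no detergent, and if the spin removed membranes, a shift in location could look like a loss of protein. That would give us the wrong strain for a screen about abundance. The supernatants will rank the strains correctly only if each loses a similar share at 1,000 rpm, and nothing we have shows that. Even a slow spin can bring down large membrane pieces and whatever is attached to them, and these mutations could alter exactly that attachment. If one strain lost a fifth of its WVE-1 to the pellet and another lost three fifths, equal totals would appear to differ twofold. Neither a duplicate gel nor normalizing to tubulin would expose the mistake.

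We do not need to spend a gel on the debris if we never separate it. We should add SDS sample buffer to each entire homogenate, boil and shear it, and load it without clearing. All twelve whole worm lysates go on each gel with a ladder, so the second gel can serve as a repeat. The two remaining wells take dilutions of pooled lysate to check linearity. Our starting strain will be the mutant with the least total WVE-1 relative to tubulin, averaged over its three independent cultures.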